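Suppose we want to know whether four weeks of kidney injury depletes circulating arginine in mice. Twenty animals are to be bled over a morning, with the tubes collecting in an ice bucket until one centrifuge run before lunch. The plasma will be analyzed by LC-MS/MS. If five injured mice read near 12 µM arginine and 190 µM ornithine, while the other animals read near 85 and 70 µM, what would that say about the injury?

A plasma concentration is the result of what circulated in the animal, what changed in the tube, and any error in the assay. For either amino acid we can write:

reading = circulating level + change during handling + assay error

Fasted C57BL/6J mice average roughly 70–115 µM arginine and 60–85 µM ornithine when their plasma is separated and frozen promptly. Yet some mouse blood samples left on ice for about two hours give arginine under 20 µM and ornithine over 150 µM. The wait is the likely cause, probably through plasma arginase turning arginine into ornithine, although the animals, hemolysis, freezing or the assay could contribute.

The five readings therefore would not establish depletion. Each is one number with several unknowns behind it. Subtracting the control mean does not help, because the handling term need not be equal in all tubes.

To isolate that term, we must make the others cancel.

1. Draw EDTA blood from several injured and several control mice, and divide each draw. Both halves now share one circulating level.
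2. Centrifuge one half immediately. Centrifuge the other after the longest planned wait on ice, and record any hemolysis.
3. Quick-freeze each plasma straight after its spin, store it at −80°C, and assay everything together, so that freezing and assay run are matched.
4. Calculate D = held reading − immediate reading for each mouse. The circulating level drops out, leaving the effect of waiting plus assay noise.

A negative D for arginine with a positive D for ornithine confirms a handling artifact. Extreme values in both halves point to the animal, the draw or the assay. Examine every pair, since an average can hide a few badly affected tubes, and allow the wait only if each D is small beside the injury effect you seek.

Discarding the five samples would miss partial losses in the rest, and no fixed correction suits a loss that varies between tubes. Answer the kidney question with new EDTA draws, each spun at once, with the plasma quick-frozen and kept at −80°C.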